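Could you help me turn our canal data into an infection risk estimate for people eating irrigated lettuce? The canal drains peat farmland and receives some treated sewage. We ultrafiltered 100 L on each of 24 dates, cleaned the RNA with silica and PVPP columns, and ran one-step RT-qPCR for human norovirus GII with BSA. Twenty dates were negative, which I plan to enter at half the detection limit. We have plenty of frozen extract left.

Peat drainage concentrated from 100 L will be rich in humic substances, and BSA is your only defense against what passed the columns. Those negatives could conceal substantial virus, making the lettuce look too safe. Reassay before modeling.

First, add T4 gene 32 protein at 25 ng/µL final, with non-acetylated BSA at 400 ng/µL, to the mix for samples and standards. It probably aids reverse transcription and may recover tens of times more signal, while BSA alone may change little.

That gain is thinly documented and not every lab sees it. Confirm it with GII RNA spiked into your worst extracts and water, running triplicates with no additive, either protein, and both. Use whichever fails least and gives the shortest delay.

Next, rerun all 24 dates with and without a GII spike, since murine norovirus can understate the interference. Where the spike lags water by over two cycles after allowing for native RNA, dilute or repurify and repeat.

Finally, model passing negatives as censored values. Mark those still inhibited as inconclusive.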